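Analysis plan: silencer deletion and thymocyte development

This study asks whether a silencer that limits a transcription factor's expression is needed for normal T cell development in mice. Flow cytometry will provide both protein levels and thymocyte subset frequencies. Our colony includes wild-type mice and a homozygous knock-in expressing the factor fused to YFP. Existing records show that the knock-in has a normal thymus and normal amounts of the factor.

These data arise from two different properties: fluorescence follows the number of molecules, whereas subset frequencies follow their total activity. A mildly impaired fusion could sustain a normal thymus yet conceal the effects of overexpression. We will therefore engineer the same silencer deletion in wild-type and YFP mice. The expression endpoint is background-subtracted YFP in mutants divided by that in unedited knock-ins, within matched gates. The primary phenotypic contrast is untagged mutants versus wild type. Because masking is not established for this factor, we will also compare the deletion's effect between backgrounds.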